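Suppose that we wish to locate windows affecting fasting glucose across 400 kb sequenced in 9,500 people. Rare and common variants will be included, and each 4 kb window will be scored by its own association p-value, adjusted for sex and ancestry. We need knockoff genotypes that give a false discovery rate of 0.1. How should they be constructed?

Begin with the score, which examines one member of a correlated set without adjusting for the rest. Any such score mixes direct effects with second-hand ones, so its control must reproduce the second-hand part. Knockoffs too loosely tied to neighbouring glucose variants would let null windows through while the filter still reported 0.1.

This is the probable reason that 50-state hidden Markov model knockoffs can exceed the target with marginal scores in both frequency classes, whereas sequential regression knockoffs hold it.

We therefore cluster tightly linked variants and regress each dosage, in turn, on correlated neighbours outside its cluster and their existing knockoffs. Fitted values plus permuted residuals give the knockoff. We generate five sets jointly and score them exactly like the real data. Since the support comes from simulation, we also test this generator and score together on our genotypes, using hundreds of artificial traits with known causal variants, and require a mean false fraction no greater than 0.1.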